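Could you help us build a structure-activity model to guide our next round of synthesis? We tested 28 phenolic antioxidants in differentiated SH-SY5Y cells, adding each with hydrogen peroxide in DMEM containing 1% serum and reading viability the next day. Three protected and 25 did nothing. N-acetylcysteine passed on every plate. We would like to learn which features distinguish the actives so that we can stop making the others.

Retest the series in Neurobasal before fitting anything. Your DMEM conditions can mask protection, so the model could learn from misleading inactive labels. N-acetylcysteine passes in both media and would give no warning.

Switch cells one day ahead to phenol red-free Neurobasal-A containing 0.4% antioxidant-free B27 and no serum, keeping DMEM plates alongside. Adjust peroxide separately to equalize injury, and add compounds with it, since rescue can emerge without pretreatment. Include 5 µM carnosic acid as a check, because the limited evidence concerns that compound alone. Test for a compound-by-medium interaction, then model activity within each medium.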